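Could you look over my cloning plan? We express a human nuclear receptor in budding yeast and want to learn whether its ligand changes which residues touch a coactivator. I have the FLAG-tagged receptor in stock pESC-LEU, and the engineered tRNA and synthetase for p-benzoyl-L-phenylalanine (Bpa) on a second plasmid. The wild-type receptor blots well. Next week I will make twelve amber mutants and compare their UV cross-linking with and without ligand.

Fix the vector before making those mutants. pESC-LEU carries a leucine tRNA gene, starting 463 nucleotides upstream of the LEU2 start codon, that reportedly impairs Bpa incorporation greatly. Your wild-type blot cannot reveal this, and you could miss coactivator contacts.

Confirm that HpaI and SfoI cut only within that gene, remove the segment between them, and religate the blunt ends. If either cuts elsewhere, delete the gene by inverse PCR, sparing the LEU2 promoter. Verify the junction and growth without leucine. The evidence is qualitative, so compare one mutant on both backbones.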